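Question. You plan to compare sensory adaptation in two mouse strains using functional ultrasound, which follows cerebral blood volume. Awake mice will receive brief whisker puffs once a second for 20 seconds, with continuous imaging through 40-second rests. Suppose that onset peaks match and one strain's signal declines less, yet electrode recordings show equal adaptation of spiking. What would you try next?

Model answer. The decline is an indirect score, and the strains may differ in more than one of its ingredients. An incidental difference can then masquerade as the property under study. For example, mice with spinal compression can walk with shorter strides despite having better motor capacity, probably because pain makes them step guardedly.

Here a candidate is the shape of the response to each puff. In human BOLD imaging, a brief response is followed by an undershoot, and later responses ride on the summed undershoots of earlier ones. If blood volume in these mice does likewise, the strain with the shallower undershoot will hold a higher plateau and be wrongly described as adapting less.

I would therefore test whether accumulated undershoot separates the plateaus despite equal onsets and equal adaptation. Using the trace pooled across strains, I would define transient, sustained and post-block offset windows, and average each for every mouse. The explanation predicts a shallower offset in the strain that declines less. I would then compare mice matched on offset, and fit sustained response against strain, transient and offset. If undershoot is responsible, the strain difference should shrink.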